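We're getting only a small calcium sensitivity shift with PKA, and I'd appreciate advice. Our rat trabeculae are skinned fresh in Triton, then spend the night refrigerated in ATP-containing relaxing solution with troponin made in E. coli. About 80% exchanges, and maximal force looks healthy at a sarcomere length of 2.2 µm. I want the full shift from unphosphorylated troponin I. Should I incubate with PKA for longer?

Put a lambda phosphatase treatment between exchange and your first recording. Endogenous kinases have probably done part of PKA's job overnight, despite refrigeration and no added cAMP. Troponin I can end up near one phosphate per molecule, and longer PKA exposure cannot recover that lost range.

Wash into ATP-free rigor solution, then replace its EGTA with 1 mM MnCl₂. Use 3,000 units/mL enzyme at room temperature for an hour, wash it out and take the baseline at once. The cause isn't proven, so run Phos-tag blots, aiming for under 0.1 mol Pi/mol.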